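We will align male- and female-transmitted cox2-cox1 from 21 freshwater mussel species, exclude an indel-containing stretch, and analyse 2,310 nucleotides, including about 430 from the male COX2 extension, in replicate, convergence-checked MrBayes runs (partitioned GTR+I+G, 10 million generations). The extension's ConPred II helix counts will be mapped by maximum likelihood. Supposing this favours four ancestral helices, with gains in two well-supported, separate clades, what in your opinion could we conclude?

Your extension contributes both to the tree and to the character being mapped, so it is worth asking whether the argument is circular. To matter, convergence or misalignment there would have to split one real clade of helix gainers into two well-supported groups, or rearrange the deepest branches. That seems unlikely. The extension supplies only about 19% of the sites, the indel-containing stretch is excluded, and partitioning accommodates rate differences. The other 1,880 or so nucleotides come from both male and female genomes, and helix number is not itself a character used to build the tree. A run without the extension would be an easy confirmation, but I would expect the same clades.

The more relevant limit is that ConPred II counts are predictions. A marginally hydrophobic segment can cross the threshold after a few substitutions, giving an apparent gain without much structural change. Consistent counts within each clade make random miscalls an unlikely explanation, and inspecting the hydropathy profiles will show whether the extra segments are convincing. This mainly affects how you word the result.

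You could reasonably conclude that the male COX2 extension in the common ancestor of your sampled species most likely had four predicted transmembrane helices, and that the number increased independently in two lineages. Report the proportional likelihoods at the root and the relevant nodes, since they show how strongly two gains are favoured over one gain followed by losses. The result would support an evolutionarily changeable membrane architecture, although it would not establish the actual topology or show that the gains were adaptive.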